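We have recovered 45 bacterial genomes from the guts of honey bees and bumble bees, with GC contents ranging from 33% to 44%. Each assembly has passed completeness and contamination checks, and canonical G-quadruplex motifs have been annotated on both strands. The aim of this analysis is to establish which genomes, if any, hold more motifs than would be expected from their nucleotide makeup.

**Primary test.** We will randomize each genome 1,000 times within fixed, non-overlapping 1-kb windows, retaining dinucleotide counts and window order. Only this test will support enrichment calls. At these GC contents, motifs often arise in extended G-rich patches, and mixing sequence over longer distances would underestimate their chance frequency.

**Statistics.** All sequences will be scanned identically. We will tabulate raw counts, log2((observed + 0.5)/(null mean + 0.5)), and p = (1 + replicates equaling or exceeding the observation)/1,001.

**Comparison.** A contig-wide dinucleotide null will be shown alongside. To interpret disagreements, we will mask motifs and measure runs of at least three guanines in 200-bp bins across 1 kb of flank. Densities above the genome average will mark the contig-wide null as inadequate.

**Sensitivity.** Because 1 kb is not a proven optimum, we will repeat the test at 200 bp, where a motif's own guanines may conceal real signal. We will also recount with duplicate motif sequences collapsed.

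**Interpretation.** Genomes passing only the contig-wide test will be described as having motif counts consistent with local composition.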